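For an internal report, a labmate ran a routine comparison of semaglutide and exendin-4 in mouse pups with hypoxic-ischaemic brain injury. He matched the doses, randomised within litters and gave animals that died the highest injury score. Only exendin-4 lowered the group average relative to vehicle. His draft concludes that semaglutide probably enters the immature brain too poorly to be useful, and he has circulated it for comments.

This conclusion risks reporting a harmful dose as a failure to reach the brain. Injured pups can become hypoglycaemic quickly and for many hours on semaglutide while tolerating an equal dose of exendin-4. The resulting damage and deaths could erase a benefit from his average.

He should first separate mortality from survivor scores and report both. The essential missing measurement is blood glucose in injured pups from every group, taken before injection and at 30 minutes, 2 hours and 24 hours. If it declines, he should try a lower single dose, such as 0.25 µg/g if he began at 0.5, with 2 mg/g oral glucose and repeat readings to guide further support.

Because masking is not firmly established, he should test both doses and vehicle with and without glucose, recording temperatures after return to the dam to detect protective cooling. Recovery of benefit at the original dose over supplemented vehicle would favour masking. Any claim about brain entry needs its own evidence, for which brain cAMP is an indirect start. Normal glucose would redirect attention to exposure, timing and power.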